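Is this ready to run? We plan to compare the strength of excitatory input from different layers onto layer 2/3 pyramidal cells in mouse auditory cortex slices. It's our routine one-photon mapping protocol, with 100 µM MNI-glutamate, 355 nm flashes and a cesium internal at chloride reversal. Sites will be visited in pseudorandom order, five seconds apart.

Carryover between neighboring flashes would be the usual concern, and your order and interval take care of it.

The remaining issue is that each flash addresses several cell types, including ones that oppose the response you want. An indiscriminate stimulus tends to under-report its target when such opponents get there first, because part of the response is never launched.

In somatosensory cortex, uncaging maps underestimate excitation unevenly across layers, probably because parvalbumin (PV) interneurons spike early and stop excitatory cells from firing. Auditory cortex has these interneurons too, and your holding potential can't protect presynaptic cells. I suspect that your layer profile would be skewed, though I can't say how much or where.

I'd first run a pilot with brief PV silencing, which avoids the epileptiform activity of GABA-A blockers. Give PV-Cre mice Cre-dependent eNpHR3.0 virus and allow 2–4 weeks for expression across the mapped area. Find a 593 nm intensity that abolishes evoked PV spikes, and apply it from 7 ms before to 60 ms after each flash. Early IPSCs, recorded near −5 mV, should shrink. Then compare silenced and control excitation within cells, layer by layer. If silencing uncovers input, use it throughout.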